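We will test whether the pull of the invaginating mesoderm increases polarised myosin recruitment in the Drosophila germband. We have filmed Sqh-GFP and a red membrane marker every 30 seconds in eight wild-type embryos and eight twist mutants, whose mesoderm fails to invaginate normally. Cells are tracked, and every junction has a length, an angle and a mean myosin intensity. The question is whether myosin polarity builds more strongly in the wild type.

The primary outcomes will be each cell's unprojected polarity amplitude and its rate of change. A ratio of dorsoventral (DV) to anteroposterior (AP) junction intensity would be ambiguous, because the ventral pull can turn already bright junctions towards DV and raise the ratio without adding myosin.

**Preparation.** We will confirm matched fluorophore dosage and imaging, set time zero at extension onset, and verify timing against the first lateral ectoderm divisions. Plots of cell elongation, cell orientation and junction orientation will show when the genotypes differ in geometry.

**Strength.** For every cell and frame, we will fit mean junction intensities to I(θ) = m + a·cos2θ + b·sin2θ, where θ is the junction's angle from AP. We will calculate A = √(a² + b²) before any averaging. This order is essential, since averaging a and b lets differently oriented cells cancel. We will compare A, dA/dt and mean junctional density over time, with embryos as replicates.

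**Alignment.** We will separately compare the absolute deviation from DV, using δ = ½·atan2(−b, −a), and plot the projected score, A·cos2δ. A difference confined to the projected score will point to alignment. Higher or faster-rising A will support recruitment.

**Checks.** Noise inflates A, so we will estimate each genotype's floor by shuffling intensities among each cell's junctions. On junctions parallel to the pull, we will compare rates of length and intensity change. Stretch-induced enrichment predicts faster density gain than in unstretched mutant junctions at the same stage, whereas equal density despite stretching suggests compensated dilution.

**Reporting.** We will give confidence intervals and will not treat a null result as excluding mechanosensitivity. Evidence on this question is limited and varies between laboratories, so our own amplitude and alignment curves must decide the interpretation.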